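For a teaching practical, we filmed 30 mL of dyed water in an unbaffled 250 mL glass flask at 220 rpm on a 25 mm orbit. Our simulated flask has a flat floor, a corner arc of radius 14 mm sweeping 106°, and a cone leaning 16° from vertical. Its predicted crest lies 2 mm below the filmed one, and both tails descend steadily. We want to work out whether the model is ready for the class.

Contact-line heights come from liquid sweeping across the base and onto the cone. An arc swept through θ from the floor ends leaning inward by θ − 90°, so a cone at angle α leaves a kink of α − (θ − 90°). A quarter circle therefore leaves the whole angle α, which can depress the crest and tail by up to roughly 15 mm and add a shoulder.

Here, 16° − (106° − 90°) = 0, so the wall is already tangent. Compare the curves as usual. A crest up to 3 mm low is normal, so use the model unchanged.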